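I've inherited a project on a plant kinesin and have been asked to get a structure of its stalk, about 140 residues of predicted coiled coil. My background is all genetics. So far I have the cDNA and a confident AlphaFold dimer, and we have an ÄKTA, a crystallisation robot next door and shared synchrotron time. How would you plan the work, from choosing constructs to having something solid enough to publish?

I'd go for crystallography with several constructs in parallel, because boundaries usually decide success.

- Clone the whole stalk and five to seven truncations, trimming uncertain ends by whole heptads, with cleavable His-SUMO tags.
- Express in E. coli Rosetta(DE3) overnight at 18 °C with 0.3 mM IPTG. Purify on nickel, cleave, then gel filter.
- Confirm helicity by CD and dimerisation by SEC-MALS, since rods elute misleadingly early.
- Screen at about 5 and 15 mg/mL, at 4 and 20 °C. If nothing grows, try overlapping 50–70-residue fragments.
- Recruit a crystallographer early, as coiled coils are awkward to phase. Try AlphaFold fragments or ARCIMBOLDO, with selenomethionine as backup.
- Check length and thickness against your model by solution X-ray scattering (SEC-SAXS) at the synchrotron. Crystals and AlphaFold can favour the same wrong packing, and mass cannot distinguish extended from folded-back dimers.

For publication, aim for better than 3 Å and test the interface with core mutations, ideally also by complementation in plants. Allow about a year.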